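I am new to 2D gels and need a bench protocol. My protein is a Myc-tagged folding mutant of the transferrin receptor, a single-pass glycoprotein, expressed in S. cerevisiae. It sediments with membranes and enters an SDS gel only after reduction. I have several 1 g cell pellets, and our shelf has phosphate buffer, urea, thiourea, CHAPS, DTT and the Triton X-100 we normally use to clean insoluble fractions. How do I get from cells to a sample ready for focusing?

Leave the Triton on the shelf. Washing with it can make disulfide-linked aggregates of an anchored protein grow until they resist focusing buffer, and you would lose them in the last spin. The membranes should first meet detergent in the complete reducing mixture.

These volumes are starting points for one of your pellets.

1. Lyse the cells in cold 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF.
2. Preclear at 800 × g for 5 minutes and keep the supernatant. A hard spin here can remove the aggregates too.
3. Pellet the membranes at 16,000 × g for 45 minutes at 4°C.
4. Either omit washing or rinse with 1 mL of lysis buffer and respin. Include 1 M NaCl only to strip peripheral proteins, accepting that large chaperones may go too, and rinse the salt away afterwards.
5. Drain the pellet and resuspend it in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Mix for one hour at room temperature. CHAPS is acceptable here, and DTT is required to break the cross-links.
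6. Centrifuge at 16,000 × g for 45 minutes at 20°C, saving both fractions.
7. Boil the pellet in 4% SDS with DTT. Blot equal proportions of supernatant and pellet for Myc, and calculate recovery from their signals as S/(S + P).
8. Add ampholytes to 0.5% to the supernatant and focus it. Blot the 2D gel as well, because dissolved protein does not always focus.

The evidence behind this precaution is narrow, and the likely cause, sticking between exposed transmembrane segments, is unproven. Use step 7 to test any wash you add against an unwashed aliquot. If a Triton-treated sample will not dissolve, begin again with fresh membranes or analyze it by reducing SDS-PAGE.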